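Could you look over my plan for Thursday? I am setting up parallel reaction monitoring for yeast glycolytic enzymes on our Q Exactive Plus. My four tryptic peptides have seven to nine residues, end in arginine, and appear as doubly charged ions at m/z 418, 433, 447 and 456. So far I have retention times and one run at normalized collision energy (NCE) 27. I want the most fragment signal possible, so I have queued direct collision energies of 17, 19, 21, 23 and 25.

Move the whole series down so that it starts at direct CE 10, the lowest your instrument accepts. Your queue brackets the usual conversion, 27 × (m/z ÷ 500) × 0.9, which gives 20-22. However, peptides like yours usually do best at 10-12, probably because a mobile proton makes them cleave easily and further energy destroys the fragments. Even 17 is likely to overshoot.

Inject at 10, 12, 14 and onward until the response has clearly dropped. For each peptide, plot the areas of about ten of the strongest fragments, separately and summed. You may see no rise at all. In that case, record 10 as a maximum at the instrument limit, since the true optimum could be lower.

Next, look for interference in the yeast digest. Pick a clean quantifier and take the energy from its own curve, making sure the qualifiers remain strong enough for ion ratios. Finish with triplicate injections against NCE 27. The expected range rests on few peptides and has exceptions, so let your curves decide.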